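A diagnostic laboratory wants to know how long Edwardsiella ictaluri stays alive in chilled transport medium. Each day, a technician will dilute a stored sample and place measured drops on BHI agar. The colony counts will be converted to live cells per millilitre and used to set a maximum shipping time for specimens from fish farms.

A hasty count could mistake failure on agar for death in transit. Expected colonies equal N × V × p / D, for live concentration N, drop volume V, dilution factor D and colony-forming probability p. The usual calculation assumes p equals one. On plain BHI, p can fall as cells separate, probably through peroxide exposure, leaving only crowded patches. No fixed multiplier corrects that. Therefore, restore isolated colonies with 100 U/mL bovine liver catalase, added at 45–50 °C, in every plate, including the reference for any selective agar. Evidence covers one strain, so compare yours with and without it.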